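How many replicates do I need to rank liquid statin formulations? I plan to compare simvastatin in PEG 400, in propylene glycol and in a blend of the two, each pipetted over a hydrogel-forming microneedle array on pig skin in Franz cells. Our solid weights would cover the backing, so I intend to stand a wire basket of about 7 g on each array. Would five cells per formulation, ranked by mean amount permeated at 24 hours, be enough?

Sort out the restraint before choosing a number. Under PEG 400, a light, loose basket can give you good replicates alongside cells that deliver nothing, with the needles found unswollen and out of position. One such zero among five otherwise similar cells cuts the mean by a fifth, which could reorder your formulations.

One option that works is to insert the array, place a 0.5 mm steel spacer ring around it for swelling room, and cover it with a rigid perforated disc. A steel disc 28 mm across and 0.5 mm thick, with about 60 mm² open, is a starting point. Clamp it between skin and donor chamber, then add 1 mL of formulation. Most arrays held like this remain seated at 24 hours.

Your hydrogel and solvents may behave differently, so try several cells each way with identical insertion. Whenever you dismantle a cell, look for embedded needles, and keep zeros from loose arrays out of the ranking. Stay with the baskets if all their arrays remain embedded. If some do not and the disc does better, rank the formulations using the disc.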